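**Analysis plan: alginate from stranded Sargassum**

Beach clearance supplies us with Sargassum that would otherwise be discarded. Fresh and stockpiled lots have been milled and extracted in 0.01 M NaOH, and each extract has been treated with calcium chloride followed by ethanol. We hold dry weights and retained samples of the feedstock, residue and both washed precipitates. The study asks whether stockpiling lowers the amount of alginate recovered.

The endpoint will be alginate determined from its constituent sugars. Very weak alkali can give a calcium precipitate that is mostly other material, with fucose exceeding mannuronic acid. Weight could therefore inflate recovery severalfold, and an apparent storage effect could reflect fucoidan or salt.

1. All retained solids will be acid-hydrolysed beside a reference alginate. Anion-exchange chromatography will quantify fucose, glucose, and mannuronic and guluronic acids. Separate portions will be ashed.
2. Alginate mass will equal solid mass × 0.907 × the summed uronic acid mass fractions, each corrected for recovery from the reference. Yields will be percentages of raw dry feedstock.
3. Alginate in the ethanol precipitate will be reported separately, since incomplete capture by calcium could resemble a storage loss.
4. For each sugar, the mass in both precipitates should not exceed the mass in the feedstock minus that in the residue. Any excess will be investigated.

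Fractions will be named after their measured composition. The likely bias is poorly established for Sargassum, so every lot will be assayed and no borrowed correction factor applied.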